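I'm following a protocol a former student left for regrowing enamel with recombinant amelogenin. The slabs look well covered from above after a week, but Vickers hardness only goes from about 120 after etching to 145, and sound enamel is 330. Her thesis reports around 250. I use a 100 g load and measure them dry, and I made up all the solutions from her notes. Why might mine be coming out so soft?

Most likely you're indenting through the new layer. At 100 g, your indents are about 5 µm deep, so they largely measure the etched enamel beneath.

1. Check her load and etched baseline, then retest at 10 to 25 g, with etched and sound controls. A selective rise supports this explanation. For layers only a few microns thick, use nanoindentation.
2. The layer may be thin, porous or disordered despite good coverage. Fracture a slab for cross-sectional SEM, looking for aligned crystals continuous with the enamel, and sonicate another briefly to see whether it sheds.
3. If growth is poor, check the solutions against her thesis, especially fluoride, salt hydrates and pH at 37 °C, and refresh them daily. Too much calcium or phosphate can deposit soft precipitate, so check whether the protein-free solution clouds overnight.
4. If the solutions are fine, check the amelogenin for degradation by SDS-PAGE and try a fresh aliquot.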